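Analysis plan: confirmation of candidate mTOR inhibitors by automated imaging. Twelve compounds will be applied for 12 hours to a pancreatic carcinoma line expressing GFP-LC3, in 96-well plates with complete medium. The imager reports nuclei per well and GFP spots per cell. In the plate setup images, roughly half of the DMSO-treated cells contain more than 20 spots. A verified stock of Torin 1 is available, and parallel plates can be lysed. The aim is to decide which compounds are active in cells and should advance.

Activity will not be defined in advance as an increase in spots. Steady LC3-II is approximately the formation rate divided by the clearance rate constant. The crowded DMSO wells suggest high basal autophagy, and in such cells an active inhibitor can speed clearance more than formation. A rule requiring more spots could therefore discard working compounds. Evidence for this fall comes from one renal carcinoma line at a high temsirolimus dose, so we will determine the direction in our own system.

1. Before examining candidates, we will run the reference in at least three independent experiments at the assay dose and time, holding medium and subconfluent density constant.
2. Each run will include vehicle, drug, 40 µM chloroquine, and drug plus chloroquine. Cell counts and viability will be recorded, because dying cells lose signal and the combination can kill by 18 hours.
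3. We will score at least 200 fixed cells per condition and report the percentage with more than 20 spots.
4. Parallel lysates will be blotted for LC3-II relative to actin and phospho-S6 relative to total S6. Phosphorylation will be judged without chloroquine, which can partly restore it.
5. The reference treated-to-vehicle ratios will fix the direction and range for each LC3 readout before candidates are scored.

If the reference lowers LC3, a candidate will advance when both readouts fall within that range, chloroquine prevents the fall, and phospho-S6 is lost. Candidates with unchanged or higher LC3 will be held for retesting. If the reference raises LC3, we will use its range of increases instead. A run is invalid if the reference fails or chloroquine alone causes no accumulation.

Increased formation will be claimed only if LC3-II with drug plus chloroquine exceeds that with chloroquine alone, since the spot-positive percentage saturates. Potency will be ranked separately, using dilution series and phospho-S6.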